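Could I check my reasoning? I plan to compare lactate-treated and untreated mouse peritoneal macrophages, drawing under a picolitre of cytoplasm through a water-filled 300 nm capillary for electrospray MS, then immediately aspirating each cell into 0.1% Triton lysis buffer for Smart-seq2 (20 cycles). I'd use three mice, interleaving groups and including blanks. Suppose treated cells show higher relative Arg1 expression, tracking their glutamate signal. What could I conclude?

You could conclude that lactate treatment raises relative Arg1 expression in these macrophages, and that cells with more Arg1 tend to have a higher glutamate signal, provided the pattern holds across your three mice.

My first thought is whether the puncture changes the transcriptome you then read. A macrophage is only around a picolitre or two, so you could be removing a fair share of its RNA. But the capillary takes a mixture of cytoplasmic transcripts, with no reason to favour Arg1. That mostly costs you some detection of rare messages while leaving proportions much the same. Could the injury induce Arg1? That would take tens of minutes to hours, and you lyse immediately. Even the fastest stress genes need several minutes. Both groups also get the same puncture, interleaved, so I don't see sampling producing your difference.

The biology fits, too. Lactate can push macrophages towards an Arg1-high state, and its carbon can enter the TCA cycle and reach glutamate through 2-oxoglutarate. Having both measurements from one cell lets you ask whether these responses go together.

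I'd compare treated with untreated cells within each mouse, treating the mouse as the replicate, and look at the correlation within each condition. If it holds among treated cells alone, the metabolic and transcriptional responses covary from cell to cell. Whether glutamate drives Arg1, or both simply follow lactate, would be a question for a perturbation experiment.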